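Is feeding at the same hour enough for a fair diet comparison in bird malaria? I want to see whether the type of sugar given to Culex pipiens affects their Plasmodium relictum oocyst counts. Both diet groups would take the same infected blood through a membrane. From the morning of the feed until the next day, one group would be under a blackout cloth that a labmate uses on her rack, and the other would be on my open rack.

No, because diet would be confounded with covering. Anopheles coluzzii enclosed in the dark before, during and after a Plasmodium falciparum membrane feed get infected more often and develop more oocysts than normally lit ones, even when fed simultaneously and with no detectable difference in meal size. This is not established for Culex and bird malaria, but you should not count on them being unaffected. Use identical cups, lighting and covers for both diets ahead of the meal, throughout it and afterwards. The simplest fix is to move both groups onto your open rack.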